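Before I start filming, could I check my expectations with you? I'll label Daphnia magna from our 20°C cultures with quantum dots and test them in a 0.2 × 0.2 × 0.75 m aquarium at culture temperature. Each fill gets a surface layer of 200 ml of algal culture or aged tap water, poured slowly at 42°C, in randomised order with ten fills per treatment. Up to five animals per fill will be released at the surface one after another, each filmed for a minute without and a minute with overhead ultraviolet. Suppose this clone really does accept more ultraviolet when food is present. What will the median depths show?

Let's draw the tank with its 200 ml addition, which makes a surface layer about 5 mm thick. The cameras report where a labelled animal is, so we need to ask what else could move it up or down.

Heat is the obvious candidate, since 42°C is harmful to Daphnia. However, both treatments get the same volume at the same temperature, and such a thin layer loses much of its excess heat within minutes. Even fully mixed into 30 litres, it adds only about 0.15°C. To hide the food effect, heat would have to keep animals away from the algae altogether, yet they are released through the layer and can feed along its cooler underside. Later animals will meet a cooler, more diffuse patch, which may alter the size of the effect, but that sequence occurs in both treatments.

Next we ask what we would see if food did nothing to ultraviolet tolerance. Algae could shade the water, but a 5 mm layer of ordinary culture probably removes only a small fraction of the light, and it would take a very dense culture to weaken the threat substantially. Food could also hold animals higher before the lamp comes on, leaving them shallower afterwards simply because they started higher. That could be appreciable over one minute, but it points in the same direction as the supposed effect, and our first minute of film lets us measure it.

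So we expect both groups to move down under ultraviolet, with shallower median depths over algae than over tap water. Without ultraviolet, both should be higher, with the food group perhaps already a little nearer the surface. Comparing across the ten fills per treatment, the clearest sign of greater tolerance will be that animals with food descend less from comparable starting depths.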